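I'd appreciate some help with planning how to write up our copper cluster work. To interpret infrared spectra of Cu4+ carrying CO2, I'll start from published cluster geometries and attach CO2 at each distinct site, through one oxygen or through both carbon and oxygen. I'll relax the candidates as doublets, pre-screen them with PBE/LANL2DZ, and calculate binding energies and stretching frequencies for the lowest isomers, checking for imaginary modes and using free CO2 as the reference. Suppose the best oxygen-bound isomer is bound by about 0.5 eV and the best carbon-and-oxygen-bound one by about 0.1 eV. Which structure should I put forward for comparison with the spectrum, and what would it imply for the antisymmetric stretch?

We have a gap of 0.4 eV, so let's ask what could close it. Both binding energies use the same bare cluster and free CO2, so errors in those references cancel exactly in the ranking. What survives is the unequal treatment of linear and bent CO2.

LANL2DZ lacks polarization functions on carbon and oxygen, and the two geometries borrow basis functions from copper differently. That could plausibly move the gap by roughly 0.1–0.2 eV, but reversal needs more than 0.4 eV in one direction. PBE tends to overstabilize charge transfer, which already flatters the bent isomer, and a small copper cation is a poor electron donor. Swapping similar oxygen-bound sites is plausible, while swapping binding motifs is unlikely.

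Does the frequency error cancel against free CO2? It largely does for the oxygen-bound form, which retains nearly the same bonds and vibration. It cancels less well for bent CO2, but an error of tens of wavenumbers can't hide a drop of hundreds.

We should therefore put forward the oxygen-bound isomer, with nearly linear CO2 attached end-on to one copper atom. Its antisymmetric stretch should be strong and slightly blue-shifted, by roughly 10–40 cm−1 from free CO2 at 2349 cm−1, or 2283 cm−1 for 13CO2. We can add the calculated shift to that experimental value, ideally after refining the finalists with a polarized basis. The carbon-and-oxygen-bound isomer serves as the contrast, absorbing hundreds of wavenumbers lower. A match would support intact, unactivated CO2 without necessarily identifying the copper site.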